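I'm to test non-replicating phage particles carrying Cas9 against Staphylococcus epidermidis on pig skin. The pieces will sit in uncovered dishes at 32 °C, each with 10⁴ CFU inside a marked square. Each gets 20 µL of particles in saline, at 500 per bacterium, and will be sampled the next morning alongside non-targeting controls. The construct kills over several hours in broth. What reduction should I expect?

Those hours in broth are hours spent surrounded by water, whereas a thin film in an open dish won't last long. Any agent that a cell must manufacture for itself depends on that cell staying active, and drying generally slows biosynthesis.

My particles may have time to attach and inject, but the bacteria then have to produce both nuclease and guide. With S. aureus on mouse skin, a small liquid dose dries in roughly 15 minutes and can give no detectable killing at this same ratio, probably because expression stalls. The evidence is thin and doesn't cover my species or particles, so I can only suspect that I'll see little reduction. If so, I could wrongly report that the particles don't work on skin.

I'll deliver them in hydrogel to keep the surface wet, retaining saline as a comparison. After checking that a sterile, antimicrobial-free gel leaves particles active and bacteria alive, I'll mix 10 µL at 5 × 10⁸ particles/mL into 40 µL per square. A pilot will tell me whether it stays moist for as long as killing takes in broth. Then I'll run targeting and non-targeting particles in each vehicle, plus gel alone. If the vehicle matters here, the gap in log counts should be wider in gel.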